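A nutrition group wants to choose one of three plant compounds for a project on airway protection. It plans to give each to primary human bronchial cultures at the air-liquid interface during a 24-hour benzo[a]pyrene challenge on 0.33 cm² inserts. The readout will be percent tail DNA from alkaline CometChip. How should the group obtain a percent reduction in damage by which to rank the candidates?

Work backward from what makes a tail. Bulky adducts become visible when excision repair cuts the DNA and hydroxyurea and cytarabine (AraC) prevent the gap from closing. As approximate bookkeeping, let B be baseline damage, I the contribution of the inhibitors alone, and S the trapped benzo[a]pyrene signal.

1. A vehicle insert reads V = B + I, and a challenged insert reads T = B + I + S. Hence S = T − V.
2. With a candidate present in both inserts, S′ = T′ − V′. The percent reduction is 100 × (1 − S′/S).
3. Every ranking thus depends on measuring S well. Without inhibitors, S is near zero and the ratio is meaningless.
4. The obvious remedy, the monolayer recipe of 1 mM hydroxyurea and 10 µM AraC, increases I in these cultures. Subtraction removes the average background, but cannot remove its variation or restore the measuring range it occupies.
5. The key choice is therefore **0.25 mM hydroxyurea with 2.5 µM AraC, in the basal medium for all 24 hours**. V then lies near 20%, while S remains detectable.
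6. Challenge at about 0.57 µg/cm². That is 0.19 µg per insert, or about 7.5 µg/mL in 25 µL of apical buffered saline with 0.5% DMSO. A dose of 0.23 µg/cm² gives no clear S, and 1.14 µg/cm² brings cytotoxicity.
7. These values may move with donor and medium. Titrate briefly around the pair, including no inhibitors, and confirm a clear S, no added cytotoxicity and V no greater than 20–30%.
8. Measure a separate vehicle value for every arm in every run, since background sometimes rises even at this strength.

A compound that blocks repair incision could also shrink S′, so a lower signal needs follow-up. Rank the noncytotoxic candidates under the quarter-strength conditions, and advance the leader to a direct adduct measurement.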